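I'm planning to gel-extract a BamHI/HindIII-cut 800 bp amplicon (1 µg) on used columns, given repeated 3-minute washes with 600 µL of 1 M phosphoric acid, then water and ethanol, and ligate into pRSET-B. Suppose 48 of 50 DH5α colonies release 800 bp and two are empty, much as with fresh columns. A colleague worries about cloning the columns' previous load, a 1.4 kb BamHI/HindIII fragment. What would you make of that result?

Your colleague's mechanism is reasonable, because the old fragment has the same ends as the new one and any intact copies that eluted could ligate. Running the gel first gives no protection, since the column comes afterwards. But your screen distinguishes the two: a carryover clone would release 1.4 kb, which is easily resolved from 800 bp and from the roughly 2.9 kb vector. You saw none.

Could the comparison be hiding it? The shorter insert has some advantage in molar terms and perhaps in ligation, but 1.4 kb fragments clone readily. Selection against the old insert is also unlikely to be strong, since DH5α lacks the T7 polymerase that drives expression from pRSET-B. To make up even one clone in fifty, the residue would need to be roughly 20 to 35 ng of intact, ligatable DNA against your recovered insert. That is a lot to survive the original elution and repeated acid washes, which also damage DNA by depurination. Zero in fifty formally allows a frequency up to about 6% at 95% confidence, but the chemistry suggests far less.

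The two empty clones don't point to carryover either. They are ordinary background from uncut or singly cut, religated vector, and fresh columns give much the same. That match also suggests that residual acid isn't appreciably spoiling the new insert.

I would take the result at face value: the regenerated columns work for this cloning, with 96% of colonies carrying the expected insert size and no sign of the previous load. Go ahead, and sequence the clone you keep, as you would for any PCR-derived insert. This doesn't show that the columns are free of trace DNA, which would matter for sensitive PCR, but your application doesn't require that.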